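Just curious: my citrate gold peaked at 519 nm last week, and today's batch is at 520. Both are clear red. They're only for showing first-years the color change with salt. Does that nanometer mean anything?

No, a 1 nm shift is within normal measurement and batch variation. Clear red gold peaking at 519 or 520 nm is just what you want, and both batches should turn blue with salt.

Before class, try adding about 100 µL of 1 M NaCl to 1 mL of gold, using more if the change is slow. Keep a tube with the same amount of water added beside it for comparison.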